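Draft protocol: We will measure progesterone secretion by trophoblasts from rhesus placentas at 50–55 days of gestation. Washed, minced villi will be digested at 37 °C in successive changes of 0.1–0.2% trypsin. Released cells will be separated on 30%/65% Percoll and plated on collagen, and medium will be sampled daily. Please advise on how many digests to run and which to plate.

Comments: This harvest takes only what comes free. Whenever release differs between cell types, the harvest underrepresents the tightly held ones. Washing out a mouse lung, for instance, can yield modest immune cell counts despite severe fibre damage, possibly because congested regions retain their cells.

Here the settled villi do the retaining. Stopping early would leave sparse, mixed cultures whose secretion you would attribute wholly to trophoblasts. With this tissue the useful cells come in the late digests, although the reason is untested. Over half of the early cells typically carry both cytokeratin 7 (CK7) and vimentin, while late pools contain little stroma after Percoll and plating.

1. Digest for 10 minutes in 0.1% trypsin and 10 in 0.2%, unshaken, then 30 in 0.2%, shaken. Keep these separate.
2. Repeat the last digest five times, adding serum to 10% to each supernatant.
3. Pool rounds 4–8, filter, separate and plate.
4. At 24 hours, look for at least 90% CK7-positive, vimentin-negative cells.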